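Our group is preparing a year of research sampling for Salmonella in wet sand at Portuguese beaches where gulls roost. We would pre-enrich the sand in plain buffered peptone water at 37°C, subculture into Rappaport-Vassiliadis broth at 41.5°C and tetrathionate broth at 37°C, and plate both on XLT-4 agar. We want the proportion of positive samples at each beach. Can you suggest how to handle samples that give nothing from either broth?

Test a set of them by another route before accepting them all. In southeastern US creek swabs pre-enriched with novobiocin at 42°C, these two broths at 37°C miss Salmonella that grows straight from the pre-enrichment, and the loss can reach a fifth of positives or more. That isn't established for sand or your temperatures, but a similar loss would make your beaches look too clean.

1. Keep 30–60 pre-enrichments whose broths were negative, including some from months with poor recovery. Store a blank and a Salmonella-spiked pre-enrichment with them.
2. At biosafety level 2, streak them all directly onto XLT-4 and incubate at 37°C for 24–48 hours.
3. Purify suspect colonies and confirm them with Salmonella antiserum, using PCR for ambiguous ones. Repeat the exercise if either control fails.

If no sample confirms, direct plating would probably rescue under about 5–10% of your negatives. Test more if positives are scarce. Otherwise, continue as planned and recheck if recovery falls. If even one confirms, verify your broth temperatures and media lots, and make the direct plate routine.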